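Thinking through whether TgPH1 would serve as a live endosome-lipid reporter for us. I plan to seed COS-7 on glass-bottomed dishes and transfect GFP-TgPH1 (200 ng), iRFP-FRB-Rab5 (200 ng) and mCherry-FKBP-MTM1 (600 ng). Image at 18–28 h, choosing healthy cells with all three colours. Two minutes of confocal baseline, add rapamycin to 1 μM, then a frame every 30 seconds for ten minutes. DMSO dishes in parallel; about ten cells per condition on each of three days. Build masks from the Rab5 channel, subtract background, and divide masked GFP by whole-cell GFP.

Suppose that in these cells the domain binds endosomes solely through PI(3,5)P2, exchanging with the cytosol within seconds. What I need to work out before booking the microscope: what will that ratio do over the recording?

Picture a probe molecule during baseline. It lands on PI(3,5)P2, leaves within seconds and rebinds, so it continually samples the lipid and cannot shelter it for long. Meanwhile, MTM1 has spent a day in the cytosol and may have trimmed the endosomal pool. It would need to nearly exhaust that pool to spoil the experiment, but an untargeted enzyme encounters the membrane far less often than a tethered one. Your baseline frames will show how much enrichment remains.

When rapamycin arrives, it enters the cell and tethers MTM1 to Rab5 membranes, typically within a minute or so. There the enzyme converts PI(3,5)P2 to PI5P and also destroys PI3P, the precursor that PIKfyve needs to replace it. Each departing probe now finds fewer places to rebind and stays in the cytosol. Whole-cell GFP is conserved, while Rab5 stays on the membranes and continues to supply your mask.

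Could rapamycin or the recruited protein push the probe off without lipid breakdown? Ten minutes of mTORC1 inhibition is unlikely to strip endosomes of this lipid, and crowding would require dense surface coverage to exclude a small, rapidly exchanging probe. Both should be minor beside an enzyme that removes the ligand and its precursor. DMSO doesn't test either, so phosphatase-dead MTM1 is the appropriate control if you need to demonstrate that.

Expect a steady baseline, then a fall beginning within the first few frames after rapamycin and largely levelling off over roughly two to five minutes, while DMSO stays about flat. Using mean intensities, the ratio should approach roughly 1, since cytosolic GFP remains within the masks. The size of the drop depends on the starting enrichment. Your ten-minute recording should capture it, although a PI3P probe would also fall, so the response alone won't demonstrate PI(3,5)P2 specificity.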